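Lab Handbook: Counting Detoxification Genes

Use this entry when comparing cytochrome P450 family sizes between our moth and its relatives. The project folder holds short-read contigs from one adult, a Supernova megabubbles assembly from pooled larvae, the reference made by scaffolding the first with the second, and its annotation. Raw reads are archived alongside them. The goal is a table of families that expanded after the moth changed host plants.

1. Before counting, run BUSCO on both inputs, the reference, and the annotation with one isoform per locus. Our guide contains both haplotypes, so scaffolding may have falsely doubled many or most genes, mimicking expansion.

2. Map the adult's reads to a nonredundant assembly and calculate each BUSCO's mean depth, with and without mapping-quality-zero alignments. Real copies collapsed there will attract extra reads.

3. Group genes by their status in the reference, then divide the duplicated group's median depth by the single-copy group's. About one indicates artifacts, while about two supports real duplication. Compare distributions with a one-sided Kolmogorov-Smirnov test.

4. If the copies are artifacts, obtain linked reads from one moth and export one pseudohap2 file as the new guide. This matters most because it addresses the source.

5. Inspect that file for duplicated BUSCOs, half-depth regions, and length beyond that moth's k-mer estimate, since spare alleles can persist. If they do, run Purge Haplotigs and inspect again.

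6. Rescaffold, reannotate, and repeat step 1 before counting P450s. Keep copies supported by depth, as they may be true expansions.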